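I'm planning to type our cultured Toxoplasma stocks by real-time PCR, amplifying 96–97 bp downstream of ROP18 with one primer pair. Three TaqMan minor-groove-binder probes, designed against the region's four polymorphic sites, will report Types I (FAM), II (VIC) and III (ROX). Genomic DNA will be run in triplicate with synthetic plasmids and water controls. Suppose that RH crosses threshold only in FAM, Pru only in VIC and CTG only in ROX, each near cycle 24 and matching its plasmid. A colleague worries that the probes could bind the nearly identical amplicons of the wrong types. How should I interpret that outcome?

Your shared primers will amplify whichever allele is present, so all three probes encounter abundant product, and discrimination rests on their binding. Your colleague's mechanism is therefore possible. However, minor-groove-binder probes are short, and even one well-placed mismatch usually destabilises them enough to suppress cleavage at the annealing temperature.

The outcome you describe also tests the concern directly. With a threshold cycle near 24, each reaction has many further cycles in which to accumulate amplicon and reveal cross-binding. That would appear as a second channel rising with the same template, including the pure plasmid. To cause a wrong call, a mismatched probe would have to light up while the matched probe stayed dark, which the plasmids rule out.

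At the detection step, ROX could be confused with a passive reference dye, so use a mix without it and switch off ROX normalisation. Clean, single-channel results from all three plasmids would show that neither this nor spectral bleed-through is affecting the calls.

I would read the result as it stands: RH is Type I, Pru is Type II and CTG is Type III at this locus, with no meaningful probe cross-reaction under your conditions.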